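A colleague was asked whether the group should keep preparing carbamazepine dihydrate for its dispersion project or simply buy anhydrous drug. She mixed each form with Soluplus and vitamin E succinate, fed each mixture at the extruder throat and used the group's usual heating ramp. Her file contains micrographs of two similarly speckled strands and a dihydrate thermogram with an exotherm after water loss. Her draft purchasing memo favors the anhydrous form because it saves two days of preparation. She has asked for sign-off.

Hold the memo until both forms have been fed separately into premelted carrier. Melt the Soluplus and plasticizer upstream, cool the melt to around 60 °C, and meter in the drug right before an intensive 90° kneading block. Match the dry drug loadings and compare the strands under polarized light.

The dihydrate's potential advantage is the fleeting disorder left by dehydration. On the usual ramp, it can revert to crystals before the polymer can accept it, so both runs may effectively have tested anhydrous drug. Base the purchase on the repeat.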